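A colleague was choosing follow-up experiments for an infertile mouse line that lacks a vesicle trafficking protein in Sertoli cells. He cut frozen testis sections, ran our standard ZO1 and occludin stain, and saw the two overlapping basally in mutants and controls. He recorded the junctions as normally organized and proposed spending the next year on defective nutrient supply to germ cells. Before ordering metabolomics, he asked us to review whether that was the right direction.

The proposal depends on having excluded a junction defect, and these slides cannot do that. Sertoli junctions form a lattice parallel to the tubule wall. Sliced edge-on, even its disconnected remnants can appear as basal spots containing both proteins. His record should say only that the proteins remain near the basement membrane.

Before committing, he should view the lattice from the tubule surface, processing mutants and controls together.

1. Strip the tunica albuginea from a fresh testis and separate the tubules in PBS.
2. Clear interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize in PBS containing 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
5. Block in PBS containing 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 for 1–2 hours.
6. Incubate with ZO1 and WT1 antibodies overnight at 4°C. Wash, add secondaries for 1–2 hours, wash and mount the tubules whole.
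7. Take confocal stacks through the near junctional layer and project at maximum intensity. Including the far wall could conceal breaks.
8. Follow the borders around WT1-positive cells in several regions per mouse, since the pattern varies with stage. Controls must show connected lines, or the preparation is suspect.

If mutant borders are fragmented, junction failure remains a candidate cause of the infertility. Germ cell loss may also affect the pattern, so he should examine animals before that loss is extensive.

If the borders are continuous, gross fragmentation is unlikely, although sensitivity to subtle defects is unknown. He would still need electron microscopy for membrane contacts and interstitial sulfo-NHS-LC-biotin injection in separate testes for sealing. The other testis can be sectioned to locate claudin-11, claudin-3 and JAM1. We recommend holding the metabolomics order until he has seen the whole mounts.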